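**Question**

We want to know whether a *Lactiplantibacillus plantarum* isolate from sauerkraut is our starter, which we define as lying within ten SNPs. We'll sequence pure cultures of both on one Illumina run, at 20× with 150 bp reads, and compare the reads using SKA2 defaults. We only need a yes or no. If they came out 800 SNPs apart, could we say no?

**Best answer**

People will ask about sequencing errors, but Illumina reads under the default filters should yield only an occasional false SNP, nowhere near 800.

What catches my eye is modest evidence meeting a fixed minimum, since that combination throws away true observations along with noise. SKA2 requires five copies of a k-mer, and at 20× it can miss most real SNPs. Anyone needing accurate distances should pick the cutoff with `ska cov`, where a value near 3 restores recall to around 90%.

To mislead you, however, that loss would have to carry the result across your ten-SNP boundary. It makes isolates look closer, and yours would be far outside the boundary in spite of it. Restoring the missing SNPs would only widen the gap.

Keep the defaults. With that result, you could report that the isolate isn't your starter.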